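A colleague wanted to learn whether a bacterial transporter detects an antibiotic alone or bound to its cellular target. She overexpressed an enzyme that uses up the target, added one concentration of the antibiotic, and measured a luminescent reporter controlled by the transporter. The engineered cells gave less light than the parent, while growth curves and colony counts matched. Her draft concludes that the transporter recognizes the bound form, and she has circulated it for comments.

The draft should call this result inconclusive. Heavy production of such an enzyme can take away half of a reporter's signal nonspecifically while leaving growth and viability intact. A catalytically dead version would not settle things, because the catalysis may be what disturbs the wider pathway.

Her hypothesis makes a sharper prediction. When little of the target is occupied, the amount of complex is roughly [drug][target]/Kd, with Kd the dissociation constant. Target abundance should therefore set how much drug a given response takes.

She should first add a strain in which the target builds up, for example by deleting its main consuming enzyme. Accumulation can reveal what depletion misses. Any available pathway model should guide her toward a change that spares adjacent intermediates.

Next, she should titrate the antibiotic below inhibitory levels, up to the plateau if possible, and record light per OD at an early steady state. Untreated wells will show whether the target signals by itself. After comparing raw plateaus, she should set each strain's minimum to 0 and maximum to 100 and fit y = 100/(1 + (EC50/dose)^h). Here EC50 is the half-maximal dose and h is the slope. An extra sum-of-squares F test will show whether separate EC50 values fit better than one.

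The decisive step is to repeat this with a drug that activates the same transporter through another target, and with a related sensor. Her interpretation gains support if only the original curve moves sideways, keeping its shape. If all plateaus sink and the scaled curves coincide, the effect is general.

Finally, she should complement the deletion and, if the transporter is autoregulated, confirm the result with an independent promoter.

Even a specific shift does not prove binding, and light reflects transport only where signaling is known to track it. Experience across labs is mixed, and some pools resist manipulation, so she should check, by direct measurement if possible, that hers changed.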